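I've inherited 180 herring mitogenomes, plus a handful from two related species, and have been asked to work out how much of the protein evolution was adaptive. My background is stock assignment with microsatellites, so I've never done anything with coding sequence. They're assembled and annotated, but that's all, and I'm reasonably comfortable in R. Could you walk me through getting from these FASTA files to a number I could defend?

Use a McDonald-Kreitman test, which compares amino acid changing (nonsynonymous) and silent (synonymous) changes within and between species to estimate alpha, the adaptive fraction.

1. Extract the 13 protein-coding genes, reverse complementing ND6. Remove stop codons, including incomplete ones, and overlaps between genes.
2. Align each by codon with DECIPHER's AlignTranslation, using the vertebrate mitochondrial code (table 2). Internal stops usually mean assembly or annotation errors.
3. Concatenate and build a quick tree in ape to catch mislabelled or introgressed fish. Choose the closest clearly separate species as the outgroup, and use the other to assign changes to the herring branch.
4. Count nonsynonymous and synonymous polymorphisms (Pn, Ps) and fixed differences (Dn, Ds), using PopGenome or DnaSP with that same code. Correct divergence for multiple hits, since saturated silent sites inflate alpha.
5. Sum across genes and calculate alpha = 1 − (Ds × Pn)/(Dn × Ps). Exclude variants whose derived (new) allele is below 15% frequency, which are often mildly harmful, and show cutoffs of 0% and 5% too. If alpha is positive, report it with and without variants above 75%, since without recombination harmful changes can ride up alongside beneficial ones, and dropping them can inflate alpha.
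6. Bootstrap codons 1,000 times for an interval, noting that complete linkage makes it optimistic.

Report alpha with all four counts, for each outgroup. Zero or negative values are common for mitochondria and usually reflect harmful variants still segregating. Because linkage and changing population size can also inflate alpha, call it approximate, and if filtering leaves only a handful of variants, say it cannot be estimated precisely.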